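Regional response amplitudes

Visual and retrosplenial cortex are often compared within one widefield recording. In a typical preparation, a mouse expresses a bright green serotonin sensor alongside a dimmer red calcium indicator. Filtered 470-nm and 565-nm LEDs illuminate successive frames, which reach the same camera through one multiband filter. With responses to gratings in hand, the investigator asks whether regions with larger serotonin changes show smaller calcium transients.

Red amplitudes are trustworthy only when the yellow source leaves the green sensor dark. Despite its label, a phosphor-converted 565-nm LED also radiates near 425 nm, sometimes outside its excitation filter's blocking range. Green fluorescence then enters the calcium frames and flattens their ΔF/F.

Fit this LED with an additional 450-nm longpass before comparing regions or subtracting one channel from the other. Severity must be measured locally by viewing green-only tissue with and without the longpass. Signal loss beyond ordinary attenuation identifies leakage, and affected sessions should be collected again.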